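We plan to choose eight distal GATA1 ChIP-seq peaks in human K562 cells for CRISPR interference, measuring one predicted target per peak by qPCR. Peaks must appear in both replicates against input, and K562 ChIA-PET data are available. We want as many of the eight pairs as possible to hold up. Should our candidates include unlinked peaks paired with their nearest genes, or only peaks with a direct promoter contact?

Spurious peaks would be most people's first concern, but your replicate and input requirements already guard against them.

Demanding independent support does shrink a dataset, and removes true cases wherever that support is scarce. This hurts when an answer depends on broad coverage. It is why gene set enrichment works best with a nearest-gene fallback for unlinked peaks.

You need only eight pairs, though, and each must stand alone. Overlooking hundreds of true pairs costs you nothing, while a wrong target wastes an experiment. Broad maps buy sensitivity at the expense of precision, and strict evidence from the same cell type suits your purpose better.

Go with the second option. Keep peaks with a direct K562 promoter contact, drop the rest, and choose eight of the best-supported pairs.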